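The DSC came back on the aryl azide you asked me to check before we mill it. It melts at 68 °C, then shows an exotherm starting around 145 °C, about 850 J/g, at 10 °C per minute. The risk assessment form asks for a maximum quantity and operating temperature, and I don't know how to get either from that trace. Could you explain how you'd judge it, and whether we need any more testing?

I wouldn't mill it until it has had impact and friction tests. An energy of 850 J/g exceeds the 500 J/g screening threshold for possible explosive properties, and conservative versions of the Yoshida correlation flag your values as potentially impact sensitive.

For temperature, the usual rule is 100 °C below onset, giving 45 °C. I'd enter 40 °C inside the jar, which also keeps it below its melting point. DSC can't give a safe quantity, so enter "no milling pending tests". If those are negative, I'd propose 50 mg initially and at most 100 mg per jar, subject to your safety officer's approval.

I'd ask for these tests:

- BAM fallhammer and friction tests come first, because DSC doesn't measure mechanical sensitivity.
- Run DSC on the reaction mixture with copper, which can lower the onset. The cycloaddition adds heat too.
- Repeat the original in a sealed, gold-plated high-pressure crucible if you used a vented pan, since evaporation hides energy.
- Add accelerating rate calorimetry before any scale-up.

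Once cleared, dilute with five to ten times its mass of inert solid and mill behind a shield in five-minute bursts, checking the temperature between them and cooling before opening. If it proves sensitive, or testing isn't available, run the reaction in dilute solution.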